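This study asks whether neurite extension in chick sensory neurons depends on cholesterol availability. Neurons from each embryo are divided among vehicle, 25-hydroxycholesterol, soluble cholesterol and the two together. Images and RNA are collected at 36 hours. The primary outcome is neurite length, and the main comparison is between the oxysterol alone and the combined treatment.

Any recovery in length will be interpreted only after qPCR of the combined treatment, because cholesterol can abolish the oxysterol's repression of SREBP-2 targets. This is not established for chick neurons. In every arm, LDLR, HMGCS1, FDFT1 and DHCR7 will be expressed as 2^(−ΔCt), using target minus reference Ct, and divided by that embryo's vehicle value. Recovery under persistent repression will count as probable bypass. If transcripts also recover, we will report that cholesterol counteracted the oxysterol, without inferring a cholesterol shortage or excluding upstream intermediates.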